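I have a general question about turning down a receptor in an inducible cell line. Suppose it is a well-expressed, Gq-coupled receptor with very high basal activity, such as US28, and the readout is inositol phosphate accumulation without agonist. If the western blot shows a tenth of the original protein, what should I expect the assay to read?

Plan on about half the original signal above background. Scaling with protein would predict a tenth, which can be fivefold too low. Such receptors can act as though most copies are spare, probably because a few nearly saturate the downstream machinery. Even receptor too scarce to show on a blot can signal strongly.

The figure of one half comes from limited evidence on US28, so check it by measuring protein and signal across a wide expression range, subtracting the reading from receptor-negative cells. If you need no activity at all, use a knockout.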